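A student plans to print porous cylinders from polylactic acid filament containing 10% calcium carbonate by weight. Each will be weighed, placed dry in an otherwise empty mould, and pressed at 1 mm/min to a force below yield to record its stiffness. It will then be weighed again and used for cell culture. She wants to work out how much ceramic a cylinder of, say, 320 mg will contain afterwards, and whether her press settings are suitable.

The answer follows from tracking where the ceramic comes from and whether it has any way to leave.

1. Let w be the ceramic mass fraction of the filament. Assume that the filler is evenly distributed, so that each printed cylinder has the same fraction.
2. A cylinder of dry mass m then holds a ceramic mass C = wm and a polymer mass P = (1 − w)m. For 320 mg at w = 0.10, these are 32 mg and 288 mg.
3. After pressing, the ceramic mass is C′ = wm + U − L, where U is ceramic taken up from the surroundings and L is ceramic lost.
4. The term U is where speed can matter. When concentrated calcium carbonate slurry is pressed into porous polylactic acid, travel at 1–5 mm/min gives a scanty coating despite reaching the intended force, and 100–200 mm/min is the right default. Her mould holds no slurry, however. All the mineral arrives in the filament, so U = 0 at every speed.
5. The particles are embedded in solid struts, and dry loading below yield does not squeeze them out. Provided that no fragments break off, L = 0. Her second weighing checks this.
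6. Substitution gives C′ = wm. The total mass is also unchanged, so the final ceramic fraction is wm/m = w.

Mass gained divided by final mass, the formula for an applied coating, would return zero here because it counts only material added after printing. The filament's composition is the appropriate basis for her calculation.

Pressing speed does not appear in the result, so she can choose it to suit the stiffness measurement. She should keep 1 mm/min and report a nominal ceramic content of 10%, or 32 mg per 320 mg cylinder.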